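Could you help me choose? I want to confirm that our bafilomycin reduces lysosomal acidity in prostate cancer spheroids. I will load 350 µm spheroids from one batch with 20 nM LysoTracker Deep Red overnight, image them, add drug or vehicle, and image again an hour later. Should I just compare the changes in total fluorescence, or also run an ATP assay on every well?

You are comparing totals, and those can favour whichever group has more material. An incidental trait then passes for the interesting one, as when disease genes get credit for network positions that partly reflect their ordinary functions.

After days of drug treatment, that matters greatly. Controls outgrow treated spheroids, and total Deep Red drops with ATP because there is less living tissue to stain.

But the groups must come to differ in tissue amount, and yours start alike and are read an hour later. That is too soon for appreciable growth or cell loss, so a drop relative to vehicle reflects poorer dye retention by the same cells. Skip the ATP assay. Divide each spheroid's final total by its starting value and compare drug with vehicle.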